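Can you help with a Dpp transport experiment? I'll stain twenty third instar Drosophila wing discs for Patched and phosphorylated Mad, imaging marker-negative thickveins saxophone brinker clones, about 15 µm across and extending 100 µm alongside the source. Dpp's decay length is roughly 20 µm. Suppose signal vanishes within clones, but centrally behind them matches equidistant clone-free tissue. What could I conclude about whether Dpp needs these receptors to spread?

Your phosphorylated Mad stain reports receptor activation, so its loss inside a clone confirms that functional receptors are gone, while saying nothing about the ligand there. The informative cells are the normal ones behind the clone, which act as Dpp detectors. Patched locates the source for your distance matching, and removing brinker helps the mutant cells stay in the epithelium. If Dpp needed these receptors to move, you should see a shadow behind each clone.

The main alternative is that Dpp goes around the clone and fills in that shadow. Your geometry makes this unlikely. The centre lies 50 µm from either end, so ligand coming around must travel roughly 40 to 50 µm farther than ligand crossing directly. With a 20 µm decay length, that leaves very roughly a tenth of the normal level, perhaps a quarter with generous allowance for both ends. Detouring would have to supply nearly all of it to explain a match. Provided you measure on the slope of the gradient with unsaturated images, that deficit would be obvious.

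I also considered whether the signal behind the clone could be left over from before the receptors disappeared. A clone this large takes days to grow, whereas Mad phosphorylation fades within hours or less without stimulation, so the signal should reflect continuing supply.

You could therefore conclude that Dpp does not need Thickveins or Saxophone to spread across about 15 µm of tissue, although cells need them to respond. That argues against obligatory transcytosis through these receptors and fits extracellular movement. It doesn't identify the route or exclude roles for other binding partners such as glypicans, and the receptors could still help shape the gradient over longer distances.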